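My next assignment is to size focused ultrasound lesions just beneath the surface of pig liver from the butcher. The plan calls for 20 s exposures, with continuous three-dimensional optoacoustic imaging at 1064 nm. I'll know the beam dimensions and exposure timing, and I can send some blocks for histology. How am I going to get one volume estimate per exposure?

I could threshold the final frame, but I remember what happens in ex vivo mouse brain at 780 nm. The centre's signal reverses partway through heating, and the rim sometimes finishes with more gain. Even there labs differ, and both liver and my wavelength are open questions.

So I need histology first, on a few spots including one warmed without injury, alongside central, peripheral and unexposed traces.

For the analysis, I'll take 10 s of baseline and work in relative change from each voxel's median. Immediate fallers go, while voxels that rise and then fall stay. I'll average over concentric shells shaped like the focus and fit an exponential heating curve, leaving out the cooling period. My provisional flag is R² < 0.95 after a rise above noise, to be adjusted against the slides.

The outermost flagged shell's inner and outer lateral radii give me two volumes from (4/3)πhr³, where h is focal length over focal width. In brain that estimate is coarse and often a shell short. I'll use it if my liver lesions and downturns coincide, and otherwise I'll size them from sections.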